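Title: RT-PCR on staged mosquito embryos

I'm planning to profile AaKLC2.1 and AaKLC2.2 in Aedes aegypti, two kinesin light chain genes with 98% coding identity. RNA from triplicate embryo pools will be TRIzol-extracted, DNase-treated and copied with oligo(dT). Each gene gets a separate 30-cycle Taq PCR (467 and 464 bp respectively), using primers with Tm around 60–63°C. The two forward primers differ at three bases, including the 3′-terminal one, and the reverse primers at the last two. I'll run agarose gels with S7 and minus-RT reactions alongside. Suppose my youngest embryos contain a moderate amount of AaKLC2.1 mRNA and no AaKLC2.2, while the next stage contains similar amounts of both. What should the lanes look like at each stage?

With two sequences this similar, my first thought is that the AaKLC2.2 primers might copy AaKLC2.1 and give a false band in the youngest embryos. I couldn't recognise that by size, since 464 and 467 bp run together on ordinary agarose. But the differences sit where they matter most, at the 3′ ends of both primers. Taq extends mismatched ends poorly and has no proofreading activity to trim them away. A single terminal mismatch can leak, but the reverse primer has two in a row, and the forward has one plus two more elsewhere.

How much leakage would matter? Once both primers have been misextended, the product amplifies normally, so I should think of the discrimination as a delay. Even a rough combined penalty of ten-thousandfold costs about 13 cycles, and I would expect at least that here. A moderate transcript that becomes visible at roughly 25 cycles would therefore give no visible cross-product at 30, provided I anneal near the primers' Tm.

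I also wonder about genomic DNA, which would supply both genes whatever their expression. DNase should remove it, and enough residue to make a band would also show in the minus-RT lanes, so it is unlikely to mislead me.

For the youngest embryos, then, I expect a clear 467 bp band in the AaKLC2.1 lane and an empty AaKLC2.2 lane. At the next stage, I expect one band in each lane, at 467 and 464 bp, at effectively the same height and of broadly similar brightness, although endpoint PCR won't establish equal abundance. S7 should appear at both stages, and all minus-RT lanes should be blank.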